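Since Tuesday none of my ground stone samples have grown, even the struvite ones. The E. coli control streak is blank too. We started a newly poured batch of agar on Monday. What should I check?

The new agar is the likeliest culprit, since the control failed too and the timing fits. Check the bottle and preparation record for the wrong base (a Gram-positive selective medium or plain agar without nutrients), an antibiotic added by mistake, or a weighing error. Then check the pH of a plate, which should be about 7.0 to 7.4 for most routine media, and whether the autoclave ran too long. Unusually dark agar suggests overheating.

The other possibility is the incubator. Put an independent thermometer inside and confirm 35 to 37 °C. Overheating matters most, because E. coli would still grow slowly in a cool incubator.

To tell them apart overnight, streak fresh E. coli on the new agar and on an older or commercial plate, and put one pair in your incubator and another in a different one. If only the new plates fail, discard the batch and repour, using a different bottle of powder. If everything fails in your incubator alone, that is your fault. If nothing grows anywhere, revive the control from frozen stock and check shared steps, such as a loop used too hot.

Treat all results since Tuesday as invalid. Refrigerate the remaining stone material and replate it on proven agar as soon as possible, with a broth enrichment alongside, noting that delayed counts are less reliable.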